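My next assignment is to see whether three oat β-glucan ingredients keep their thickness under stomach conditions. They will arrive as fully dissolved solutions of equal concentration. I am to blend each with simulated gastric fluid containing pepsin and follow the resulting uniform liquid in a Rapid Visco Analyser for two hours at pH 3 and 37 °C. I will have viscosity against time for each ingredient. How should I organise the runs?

What matters most is to run all three solutions at the same concentration, temperature and speed in the standard cup. The viscosity of β-glucan depends strongly on concentration, and also on temperature and shear, so careless matching could look like a difference between ingredients.

Cereal digestion in this instrument does remind me of a mixing problem. When the sample is chewed bread or porridge, the paddle drags the bolus around the smooth cup. That has been noted only in passing, but with such foods I would inspect a pilot for a riding lump and fit wall baffles if I found one. My samples, though, are completely dissolved. There is no chewed mass for the paddle to carry, and baffles would change the geometry for no benefit.

So the procedure is the ordinary one. First, I will warm the solutions and gastric fluid to 37 °C and zero the instrument with its standard paddle. Second, I will blend each solution with the same proportion of gastric fluid and adjust to pH 3, counting the acid in the final volume so that concentrations stay equal. Third, I will load the same volume each time and keep the delay between blending and starting consistent. Fourth, I will record for the full two hours at one fixed speed, then repeat with freshly prepared mixtures to see how well the runs agree.

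For each ingredient I will plot the curve and report the starting and final viscosity. Dividing the final value by the starting value gives the fraction retained. I will take that starting value from the already diluted mixture at temperature, so that simple dilution is not counted as a loss during digestion.

I am going ahead with the smooth cup as supplied, and I will read the traces as the viscosity of well-mixed liquids.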